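Whenever membership of a group requires a visible signal, the faintest members get counted as something else. Immunologists identify Thetis cells in mouse lymph nodes by a factor called RORγt. One subset makes so little that, in young animals, the requirement excludes roughly half of it. The cells that pass are real enough, so inspecting them reveals nothing wrong. With any such rule, you find the mistake among the rejects.

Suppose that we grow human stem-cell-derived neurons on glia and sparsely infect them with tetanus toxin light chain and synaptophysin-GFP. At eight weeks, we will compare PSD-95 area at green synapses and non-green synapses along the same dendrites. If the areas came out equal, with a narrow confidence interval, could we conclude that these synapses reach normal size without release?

GFP is our RORγt, and the group we're trying to capture is the silenced terminals. In conventional neuronal cultures, the toxin can cleave VAMP2 at expression levels that leave the reporter invisible. In these human cells that remains a suspicion, but it would do more harm than an undercount, because the missed terminals become controls. We could get a precise value near zero even though release matters.

So we couldn't draw that conclusion yet, however strict our GFP cutoff. Stain for bassoon and intact VAMP2, and ask whether dark terminals lack VAMP2 more often than terminals in toxin-free cultures do. An excess would indicate hidden silencing. To answer the biological question, infect sister cultures on the same day, equally sparsely, with toxin or reporter-only virus, and compare the GFP-positive synapses in each, using the coverslip as the unit.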